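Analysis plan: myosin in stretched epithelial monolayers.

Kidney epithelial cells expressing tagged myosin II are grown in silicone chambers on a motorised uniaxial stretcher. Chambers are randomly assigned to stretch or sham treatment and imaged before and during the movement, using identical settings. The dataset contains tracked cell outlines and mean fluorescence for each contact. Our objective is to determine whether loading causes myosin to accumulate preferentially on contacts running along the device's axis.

These images record two processes together: cells distribute myosin among their contacts, and the membrane tilts those contacts towards the stretch. A parallel-to-perpendicular intensity ratio can therefore climb merely because myosin-rich contacts have changed angle class.

The primary endpoints will instead be single-cell amplitude and its time derivative. With θ measured from the stretch axis, we will regress each cell's contact intensities on cos2θ and sin2θ, including an intercept. The coefficients a and b give A = √(a² + b²). Only then will cells be averaged, because pooled coefficients depend on alignment. Treatment differences in A, dA/dt and mean density will carry confidence intervals, with chambers as replicates. Within-cell intensity permutations will establish each arm's noise floor.

Alignment is a separate endpoint, |δ|, with δ = ½·atan2(b, a). An effect on A·cos2δ without one on A will be read as evidence of reorientation.

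Because findings on stretch-induced recruitment vary between laboratories, we will also test whether elongating contacts gain density faster than comparable sham contacts.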